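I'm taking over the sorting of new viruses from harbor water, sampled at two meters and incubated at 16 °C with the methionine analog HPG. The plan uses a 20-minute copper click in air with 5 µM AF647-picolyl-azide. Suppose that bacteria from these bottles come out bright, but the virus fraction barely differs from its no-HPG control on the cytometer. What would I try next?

One staining procedure is being asked to serve objects of enormously different sizes. A large object can have most of its sites unreacted and still shine, whereas one near the detection limit needs every label it can get, against the least possible background.

Bright bacteria would show that HPG was taken up and that the reagents work. They wouldn't show that a virion gets enough dye, so reading the overlap as low viral production could be quite wrong. Adding dye might only brighten the control too.

I would instead cut the azide to 0.1 µM, exclude oxygen and react for six hours. That combination can give brighter virions on a darker background, with DNA that still amplifies. Removing oxygen preserves the catalytic Cu(I), and sparse dye probably sticks less, but the separate contributions haven't been established.

In practice, I'll use argon-bubbled solutions and a fresh mix giving 0.5 mM CuSO₄, 2.5 mM THPTA and 25 mM each of ascorbate and aminoguanidine, capped with little headspace in a dark drawer. I'll divide both labeled and control concentrates between 30 minutes and six hours, and read all four at fixed settings. The longer reaction should widen the gap, and I'll keep it unless the short one resolves the population adequately.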